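Read quickly, a standard susceptibility test suggests that tuberculosis strains lacking the enzyme MetH have no special weakness to sulfonamides. The medium, however, omits vitamin B12. When present, this vitamin represses their substitute enzyme, and the drugs become much more potent.

Molecular links between two membranes can be misjudged as well. Left to thermal motion, they appear fixed in place, but swelling pockets of water push them aside unbroken. Both routine tests leave out the challenge that exposes the property.

**Worked case**

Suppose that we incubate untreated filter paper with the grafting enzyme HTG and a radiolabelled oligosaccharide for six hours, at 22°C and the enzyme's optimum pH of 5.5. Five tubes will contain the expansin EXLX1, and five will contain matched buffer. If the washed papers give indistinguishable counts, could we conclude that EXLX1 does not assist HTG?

Again a sweeping negative would rest on an unchallenged system, in which the factor tested may not be limiting. The optimal buffer stands in for the vitamin-free medium or the unloaded links, and a real partnership would be denied. HTG might loosen cellulose adequately by itself at that pH, though this remains conjecture.

We could conclude only that no help was detected at 5.5. The available evidence, though thin, is that EXLX1's effect is insignificant there, greatest at 4.5 and moderate at 6–6.8. To answer the wider question, compare 0 and 0.4 µg expansin per 20 mg of paper at pH 4.5, 5.5, 6.0 and 6.8, at least in triplicate. Confirm linear incorporation, subtract blanks, and give the rate ratio and difference for each pH.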